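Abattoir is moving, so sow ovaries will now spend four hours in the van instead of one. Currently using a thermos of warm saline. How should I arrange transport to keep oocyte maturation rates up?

Four hours is usually workable, provided the temperature holds. I would keep the saline and aim for a steady 30 to 35 °C, using a portable incubator or powered warm box set to about 33 °C. Pig oocytes are very sensitive to chilling, so stay above 25 °C, while hours at full body temperature speed up deterioration in tissue with no blood supply. A good preheated flask inside an insulated box with warm gel packs is a reasonable cheaper option if it holds temperature on a dummy run.

Use sterile 0.9% saline with about 100 IU/ml penicillin and 100 µg/ml streptomycin. Have the ovaries trimmed from the tract, rinsed of blood in warm saline and submerged in a fresh batch. Fill the container, since a larger volume cools more slowly, and collect into a separate flask so that it isn't repeatedly opened. Ask for the last sows slaughtered before departure, because time waiting at the plant can easily turn four hours into six. Put a temperature logger in the liquid on every trip.

At the lab, have the medium equilibrated and aspirate straight away from 3 to 6 mm follicles. Keep oocytes with even cytoplasm and at least three compact cumulus layers, and order perhaps a quarter more ovaries to allow for stricter selection. If your maturation medium lacks them, 0.57 mM cysteine, 10 ng/ml EGF and 10% follicular fluid are standard supports. Freeze a large batch of follicular fluid now, while your ovaries are still fresh.

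Before the move, split three collections between one hour and four hours of holding, and compare metaphase II rates at 42 to 44 hours. Check blastocyst rates too, as competence can fall before maturation does. If results drop, try holding nearer 28 to 30 °C. Failing that, aspirate near the abattoir and ship the oocytes in sealed tubes of HEPES-buffered maturation medium at 38.5 °C, counting the journey as maturation time.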